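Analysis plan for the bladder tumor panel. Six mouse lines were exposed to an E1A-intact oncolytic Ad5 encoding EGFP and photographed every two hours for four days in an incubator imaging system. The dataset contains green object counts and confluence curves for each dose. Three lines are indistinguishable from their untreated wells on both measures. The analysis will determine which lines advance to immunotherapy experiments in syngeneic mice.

Mouse cells can express adenoviral E1A without fluorescing, making hexon or dying, and may still raise MHC I and CD80 and respond in vivo. Flat imaging curves will therefore exclude no line. We will blot for E1A 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell, with an immediately washed carryover control. Any line with new E1A advances. Exclusion requires undetectable E1A at the highest dose and a positive permissive human control. Because precedent is narrow, we will measure both surface markers, without EGFP gating, and tumor response ourselves.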